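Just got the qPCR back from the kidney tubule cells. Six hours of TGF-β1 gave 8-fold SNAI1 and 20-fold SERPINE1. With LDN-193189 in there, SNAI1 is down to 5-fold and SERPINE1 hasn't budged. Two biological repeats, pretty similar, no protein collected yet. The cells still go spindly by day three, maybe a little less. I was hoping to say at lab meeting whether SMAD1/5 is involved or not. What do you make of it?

I'd say the data hint that SMAD1/5 contributes to SNAI1 induction, but don't yet establish it. Unchanged SERPINE1 is reassuring, since it is a SMAD3 target and suggests that ALK5 is still working. However, 8-fold to 5-fold is only about 0.7 of a cycle, from two repeats, and I wouldn't count the slight change in shape.

A real partial contribution is my best bet, with SMAD2/3 doing much of the work. However, LDN-193189 alone can leave some TGF-β-induced phospho-SMAD1/5 even at 1 µM, which would understate the role. The drop could also be noise or an off-target effect, particularly near that dose.

Before the meeting, run ID1 on your existing cDNA. A strong fall with LDN-193189 would show that the drug hit the pathway, though not that the block was complete, and TGF-β's own induction of ID1 may be over by six hours.

Then do a third repeat with a drug-only control, since a lower baseline could explain the difference. Collect protein at one hour for phospho-SMAD1/5 and phospho-SMAD2, and at day three for E-cadherin and fibronectin. If phospho-SMAD1/5 persists, try 1 µM LDN-193189 plus 0.125 to 0.25 µM SB-431542, since this branch is more sensitive to ALK5 inhibition than SMAD2 is. Those doses are for mammary lines, so titrate to keep phospho-SMAD2 and SERPINE1 intact. If the effect holds, combined SMAD1 and SMAD5 siRNA is the direct test.

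For the slide, show both repeats and say, "LDN-193189 reduced SNAI1 induction by about 40% without affecting SERPINE1 or preventing the shape change, consistent with a role for SMAD1/5, though the block may be incomplete."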